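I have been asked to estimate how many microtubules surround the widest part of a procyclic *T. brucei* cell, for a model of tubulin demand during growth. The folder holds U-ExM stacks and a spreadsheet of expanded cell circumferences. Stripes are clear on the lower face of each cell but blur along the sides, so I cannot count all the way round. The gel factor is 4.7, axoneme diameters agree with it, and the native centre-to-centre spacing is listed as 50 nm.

The natural first move is to divide each circumference by 50 × 4.7 = 235 nm. That would probably inflate my counts by nearly 30%, because the corset period in such gels is around 300 nm, an apparent sixfold expansion. Round, correctly scaled axonemes and sensible cell lengths would give me no warning, since structures within one cell can expand differently.

So I need a measured denominator. I will take about ten level patches at the widest region, next to the coverslip, and average the slices through that layer. In their Fourier transforms I will look across the stripes for periods from 190 to 470 nm. I will accept a band only if it rebuilds the stripes on its own and removing it largely erases them. The mean and spread will set the window for the remaining cells.

The count is then expanded circumference divided by measured period, assuming the sides share the lower face's spacing. I won't simply substitute 300 nm, as that value is not established across protocols. I should also ask whether the cells were adhered live, because flattening could affect spacing.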